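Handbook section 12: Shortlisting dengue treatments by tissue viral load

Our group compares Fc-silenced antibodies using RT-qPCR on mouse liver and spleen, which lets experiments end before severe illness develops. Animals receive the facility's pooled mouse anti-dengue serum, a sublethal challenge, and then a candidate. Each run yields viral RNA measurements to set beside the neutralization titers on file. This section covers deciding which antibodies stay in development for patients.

Test candidates against human immune serum before discarding any.

1. Repeat the comparison with sera from preferably two or more donors previously infected with another serotype. Treatment appears to involve outcompeting enhancing antibodies, which differ between mice and people.
2. Measure suppression of each serum's enhancement in K562 cells. Across epitopes, this tracks protection better than neutralization or avidity.
3. Eliminate on the human-serum animal results, because mouse serum can reject useful antibodies.
4. Check agreement between donors and between assays, because the evidence is thin and rests on survival rather than RNA.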